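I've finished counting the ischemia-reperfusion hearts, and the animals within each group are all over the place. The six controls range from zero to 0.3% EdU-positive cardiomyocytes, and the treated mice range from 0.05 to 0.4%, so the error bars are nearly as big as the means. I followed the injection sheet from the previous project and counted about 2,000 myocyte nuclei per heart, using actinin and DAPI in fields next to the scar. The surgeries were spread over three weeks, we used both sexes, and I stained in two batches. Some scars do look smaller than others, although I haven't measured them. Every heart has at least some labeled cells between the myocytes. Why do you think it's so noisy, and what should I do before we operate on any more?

Most of the noise probably comes from counting so few positives. At 2,000 nuclei, your entire range is zero to eight cells per heart. Identical hearts with a true rate of 0.15% would routinely give anywhere from zero to six.

Before operating again, count fresh sections from your highest and lowest hearts, blinded. If they converge, sampling is the problem. Then extend every heart toward 20,000 nuclei, roughly 30 positives at that rate, across several levels with a fixed border zone width.

Misidentification is next, since actinin and DAPI make it easy to assign a labeled interstitial nucleus to a myocyte. Recheck positives by confocal, and add PCM1 and wheat germ agglutinin to the new sections.

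If differences persist, measure the scars and plot labeling against scar size, then by staining batch, surgery date and sex. Variable injury calls for tighter control of ligature position, ischemia time and body temperature.

Labeled interstitial cells in every heart make failed injections unlikely, but check the schedule, because occasional pulses miss most cycling myocytes. Daily dosing or a minipump would capture more. Check which days the sheet covers too. After permanent ligation, myocyte DNA synthesis can be scarce in the first week and peak around days 12 to 15. Reperfusion may differ, so pilot staggered four-day windows across three weeks before the next full cohort.

Analyze positives and totals with a beta-binomial model, keeping the mouse as the replicate, and use the recount to size the next cohort. Balance treatment and sex across surgery days and staining batches.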